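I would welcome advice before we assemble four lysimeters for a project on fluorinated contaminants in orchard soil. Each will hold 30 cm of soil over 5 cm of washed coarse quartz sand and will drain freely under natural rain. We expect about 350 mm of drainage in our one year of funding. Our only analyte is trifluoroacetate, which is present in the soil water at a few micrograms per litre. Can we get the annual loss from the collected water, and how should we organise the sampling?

Yes, your design is suitable. A sand bed causes trouble when it drains and the analyte is strongly surface-active. PFOS, for instance, collects at air-water interfaces so strongly that 5 cm of drained sand could hide much of a year's leaching. You are measuring only trifluoroacetate, a very small, highly soluble anion with negligible attraction to those interfaces. It will cross the sand essentially with the water. Your bed will hold somewhere between a few millimetres and 20 mm of water, which is little against 350 mm, so keep the sand and proceed normally.

1. Analyse subsamples of the starting soil, including its pore water, and record the dry mass packed into each unit. This gives you the initial inventory.

2. Run blanks on the sand, tubing and bottles. Check the laboratory water as well, since trifluoroacetate is a common background contaminant.

3. Pack the soil to its field bulk density, with good contact at the walls so that water does not bypass it.

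4. Place a rain collector beside the units and measure both volume and concentration. Rain carries trifluoroacetate, so you need this input to interpret the output.

5. Collect all drainage in covered bottles and record each volume. Sample after every substantial rainfall at first, because a mobile solute can leave mostly within the first pore volume or two.

6. Multiply each concentration by its volume, sum over the year, and divide by the lysimeter area. A concentration in micrograms per litre multiplied by drainage in millimetres gives micrograms per square metre directly.

7. Analyse the soil again at the end. Compare the initial inventory plus rain input with the final inventory plus leachate, including any vegetation you removed.

Report the mean and spread of the four units, with the rain input alongside. You can read the leachate total as the amount that drained out of the soil.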